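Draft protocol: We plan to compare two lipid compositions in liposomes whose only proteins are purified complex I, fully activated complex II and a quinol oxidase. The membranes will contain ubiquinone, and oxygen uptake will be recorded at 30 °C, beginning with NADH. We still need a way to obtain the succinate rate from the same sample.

Comments: Reusing a reaction mixture can let early products hinder later steps, much as lingering iodine probably stunts films grafted onto graphite under slow flow. In brain mitochondria, α-ketoglutarate and malate depress the subsequent succinate rate despite rotenone, probably through oxaloacetate, so glutamate is used to remove it.

That requires a source of oxaloacetate. These liposomes have neither malate dehydrogenase nor aspartate aminotransferase, and NADH oxidation cannot make it. Ordinary sequential additions will do, with no glutamate.

1. Record the NADH-supported rate.
2. Add enough rotenone to stop it.
3. Add 10 mM succinate and compare the steady rates between lipid compositions.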